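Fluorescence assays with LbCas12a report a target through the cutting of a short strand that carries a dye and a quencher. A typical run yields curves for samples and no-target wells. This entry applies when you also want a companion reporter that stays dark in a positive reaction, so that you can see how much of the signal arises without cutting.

1. Order locked nucleic acid (LNA) at every position, because activated LbCas12a still cuts fully 2′-O-methyl or phosphorothioate reporters, inflating apparent background.
2. Leave no DNA positions, since partial LNA only slows or steers cleavage.
3. Test each design, because published results are mixed. Run it beside plain DNA, with and without abundant target, beyond your assay's duration. Target should brighten only the DNA.
4. Require a full-length band without fragments on a denaturing gel, because fluorescence can miss slow cutting.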